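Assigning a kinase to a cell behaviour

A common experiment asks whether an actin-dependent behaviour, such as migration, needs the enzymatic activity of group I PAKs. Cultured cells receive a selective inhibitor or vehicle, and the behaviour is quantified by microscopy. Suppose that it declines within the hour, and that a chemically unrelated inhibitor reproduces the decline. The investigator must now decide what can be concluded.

The essential step is to ask whether the defect persists when PI3K is also inhibited. Blocking catalysis leaves PAK able to bind Rac, and the working model in fibroblasts is that it collects as a scaffold that promotes excessive PI3K activity. Different inhibitors and kinase-dead mutants share this effect, and it develops quickly, so neither concordance nor speed rules it out.

Reports are inconsistent, and in some cancer lines the inhibitors decrease phospho-AKT. Characterise your own cells first by measuring the phospho-AKT to total AKT ratio, cortactin rings and spread area. Proceed even if the ratio drops, since local PIP3 patches remain possible.

Prepare four conditions: vehicle, PAK inhibitor, PI3K inhibitor (initially 10 µM LY294002) and the combination. Verify that the combination suppresses both PAK and any excess signalling. Then compare the PAK inhibitor's effect against vehicle with the combination's effect against LY294002.

If the defect disappears, catalysis is dispensable under PI3K inhibition. If it remains, a direct requirement becomes more plausible. Processes that themselves need PI3K, as macropinocytosis often does, cannot be resolved this way.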